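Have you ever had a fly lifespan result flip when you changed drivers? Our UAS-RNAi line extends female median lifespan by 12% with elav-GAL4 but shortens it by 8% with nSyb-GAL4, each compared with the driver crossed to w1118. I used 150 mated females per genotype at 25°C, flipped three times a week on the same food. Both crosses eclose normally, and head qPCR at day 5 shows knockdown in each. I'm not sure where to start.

I have no bench history of my own, but driver-dependent lifespan results are well recognized. My first suspect is genetic background. Unless the RNAi line was backcrossed into your w1118, each comparison changes much more than the hairpin, and hybrid vigor alone can produce effects this size. An 8% difference from one cohort may also be vial or batch variation, so check whether a few vials drive it.

Backcross both drivers and the RNAi line into the same w1118 for at least six generations. Then repeat both crosses together in two independent cohorts, with controlled larval density, driver-only and UAS-only controls. For a quicker test meanwhile, cross each driver to the library's matched host strain or control hairpin. If the flip disappears, background was probably responsible.

If it persists, suspect dose, timing or cell type. elav-GAL4 is active earlier, including in some progenitors and embryonic glia, while nSyb-GAL4 is often stronger in adults. Mild knockdown could help while stronger knockdown harms, and day 5 head qPCR can miss this because non-neuronal transcripts dilute the difference. Compare the drivers with UAS-GFP in young and old flies, including the gut.

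Finally, restrict knockdown to adults with tub-GAL80ts, using temperature-matched controls, and confirm with a second, nonoverlapping hairpin before calling either direction real.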